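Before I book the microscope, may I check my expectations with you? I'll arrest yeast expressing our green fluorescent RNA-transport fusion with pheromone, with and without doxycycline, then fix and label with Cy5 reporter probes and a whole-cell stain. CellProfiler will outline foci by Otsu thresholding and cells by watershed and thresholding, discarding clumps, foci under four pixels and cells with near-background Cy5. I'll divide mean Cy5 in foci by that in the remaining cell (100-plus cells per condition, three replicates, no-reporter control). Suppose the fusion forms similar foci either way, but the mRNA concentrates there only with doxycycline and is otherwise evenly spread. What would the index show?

Your index compares average Cy5 brightness inside the foci with average brightness elsewhere in the same cell, so it measures local enrichment. Overall reporter abundance and hybridization efficiency largely cancel, and because you use means, the area of each region doesn't enter directly. I take it that the foci are outlined in the green channel. Since the fusion forms similar foci either way, Otsu thresholding and the four-pixel cutoff should give comparable masks in both conditions.

Could dropping cells with near-background Cy5 lose the ones with dispersed RNA? Spreading the RNA out doesn't reduce a cell's total signal, so a whole-cell cutoff should mainly remove nonexpressing or poorly labeled cells from both groups alike.

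So without doxycycline I'd expect an index close to 1, because the foci sample the same RNA concentration as the rest of the cell. With doxycycline it should be clearly above 1, with the size depending on how much RNA is recruited. Compare the three replicate averages for each condition, and go ahead and book the microscope.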